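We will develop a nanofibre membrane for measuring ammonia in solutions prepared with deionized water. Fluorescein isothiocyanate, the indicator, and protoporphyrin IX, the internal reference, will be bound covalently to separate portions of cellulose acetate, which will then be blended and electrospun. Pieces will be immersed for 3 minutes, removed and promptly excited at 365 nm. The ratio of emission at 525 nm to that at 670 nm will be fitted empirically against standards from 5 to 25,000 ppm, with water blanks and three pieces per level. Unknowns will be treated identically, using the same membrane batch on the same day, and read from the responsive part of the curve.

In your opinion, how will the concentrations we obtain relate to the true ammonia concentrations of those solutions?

Let's trace what the solution does to each component. Ammonia raises the pH and deprotonates fluorescein, brightening the green emission. Might it also alter our porphyrin reference? Protoporphyrin's ring remains in its free-base form here, although ionising its side chains could modestly change its emission. Any such change occurs equally in a standard and an unknown of the same concentration, so our empirical curve includes it. It would have to cancel the green response to defeat the measurement, which is unlikely.

Next we have the cellulose acetate, which alkali can deacetylate, potentially releasing bound dye. Our standards run from roughly 0.3 mM to 1.5 M, or about pH 9.8 to 11.7. Three minutes at room temperature should cause little hydrolysis even in thin fibres, and identical timing builds that little into the calibration.

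Finally, we have the water and the transfer. The membrane really senses basicity, so buffers or other bases would mislead us, but deionized water supplies neither. Absorbed carbon dioxide and ammonia escaping from the wet piece can lower the response, especially at the dilute end. With capped solutions and prompt, matched readings, those effects should be small and shared by the standards.

We should therefore obtain concentrations that agree with the true values within ordinary calibration scatter, with no substantial systematic bias. Precision will worsen wherever the curve flattens, so the useful range may be narrower than 5 to 25,000 ppm, but reading only from the responsive part already allows for that.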